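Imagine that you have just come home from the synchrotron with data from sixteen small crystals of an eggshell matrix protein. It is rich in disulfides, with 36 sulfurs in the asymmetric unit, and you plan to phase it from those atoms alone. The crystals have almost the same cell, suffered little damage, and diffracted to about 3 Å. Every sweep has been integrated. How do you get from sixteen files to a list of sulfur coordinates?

Sulfur makes Friedel mates differ by only about one part in a hundred. A scaling error you would normally ignore is thus as big as your signal, and averaging need not cure it. You could run AIMLESS out of habit, see nothing, and wrongly blame your crystals.

So your choice of merging program can decide whether you solve the structure. Give all sixteen files, unmerged and indexed alike, to phenix.scale_and_merge, with the mates separate. It corrects scales locally and weights data sets to protect the anomalous differences. If some sweeps are short, bring minimum_datafile_fraction down to about 0.05. Keep the crystals that look hopeless individually, unless they really are non-isomorphous.

Only now ask whether you have enough data. Sixtyfold multiplicity may well be too little. Think in hundreds, with overall I/σ far above 100. Then truncate where d″/σ falls to 1.3–1.4, run up to 10,000 SHELXD trials, and check any outlying high scorers by density modification.

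This has not been widely tested, so compare programs yourself, XSCALE included.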